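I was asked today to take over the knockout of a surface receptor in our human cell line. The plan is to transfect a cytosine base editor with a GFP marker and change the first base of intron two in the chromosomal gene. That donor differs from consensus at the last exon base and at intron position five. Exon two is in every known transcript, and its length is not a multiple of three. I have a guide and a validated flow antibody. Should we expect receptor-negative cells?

Almost anyone would begin by making the single donor edit and looking for lost staining. Before ordering reagents, I want to be sure that one base is enough.

I know where it falls short. In a transfected, intron-split fluorescent reporter with consensus flanks, a substitution at either of the first two intron positions leaves plenty of positive cells. Good flanks probably hold U1 in place, while the many plasmid copies compensate for inefficient splicing. There I would change both donor bases, or one donor base and a flank.

My target, however, is a chromosomal gene at its normal copy number, and its flanks already depart from consensus. The GFP only tells me which cells received the editor. Neither reason for that tolerance applies, and a pattern from one overexpressed intron gives me no grounds to redesign an endogenous knockout. I will make the single edit and expect it to disrupt normal splicing.

1. I will confirm that the guide places the target cytosine, on the opposite strand, inside the editing window, and note any neighbors that could also change.
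2. I will transfect the editor with this guide and, separately, with a nontargeting guide, then sort GFP-positive cells.
3. I will sequence the locus to measure editing and identify bystander changes.
4. I will allow time for existing receptor to turn over, then stain both populations and compare negative fractions and intensity under the same gates.
5. I will run RT-PCR across exon two and sequence the products. Skipping that exon should shift the frame, but a nearby cryptic donor could preserve it.
6. I will isolate clones and keep those with every allele edited and no detectable receptor.

I expect fully edited cells to lose staining. If the pool stays largely positive, I will look first for unedited alleles.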